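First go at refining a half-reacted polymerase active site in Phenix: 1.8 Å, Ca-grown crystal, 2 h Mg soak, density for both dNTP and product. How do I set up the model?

Build substrate and product as two alternate conformations, with one occupancy per state and the pair summing to one. Refine the rest of the structure first, keeping the free flags from your ground state if it's isomorphous.

- Make altloc A the primer's terminal nucleotide plus the dNTP. Make altloc B that same terminal nucleotide, the newly added residue and pyrophosphate (PPV). Split side chains and waters only where the density asks for it.
- Number the added residue consecutively in the primer chain so Phenix links it, and run phenix.ready_set for ligand restraints. Check in the .geo file that the new phosphodiester bond exists only in B.
- Start both states at 0.5. Under refinement.refine.occupancies, define one constrained_group with two selections, one per state. For example, use "altloc A and ((chain P and resseq 10) or resname DTP)" and "altloc B and ((chain P and resseq 10:11) or resname PPV)", with your own names and numbers.
- Refine coordinates, isotropic B-factors and occupancies for five to ten macrocycles. Leave simulated annealing and automatic water picking off initially, since both can disturb overlapping states.

Don't assume both metals are now magnesium. Exchange varies with enzyme and soak, and the catalytic metal (site A) can remain mostly calcium even when the nucleotide-binding metal (site B) is all magnesium. Product doesn't settle it, because it accumulates throughout the soak, while the metal you see is whatever was bound at freezing. If the crystal grew in concentrated calcium, start site A at roughly 0.7 calcium and 0.3 magnesium in its own occupancy group, refine site B separately, and check that a different starting split converges. Magnesium gives six ligands near 2.1 Å. Distances of 2.3 to 2.4 Å suggest calcium or sodium, and positive difference density when modeled as magnesium, or an anomalous peak, favors calcium. Keep metal restraints loose so they don't decide the answer.

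Occupancy and B are correlated, so repeat from 30% and 70% product and check that the runs converge, with similar B-factors for equivalent atoms. If they don't, fix the occupancy in steps of 0.1 and choose the flattest difference map around the breaking and forming bonds. Expect about 10 percentage points of uncertainty.

If the pyrophosphate alone sits in negative density, give it a separate occupancy, because it can leave after the reaction and drag your product estimate down.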